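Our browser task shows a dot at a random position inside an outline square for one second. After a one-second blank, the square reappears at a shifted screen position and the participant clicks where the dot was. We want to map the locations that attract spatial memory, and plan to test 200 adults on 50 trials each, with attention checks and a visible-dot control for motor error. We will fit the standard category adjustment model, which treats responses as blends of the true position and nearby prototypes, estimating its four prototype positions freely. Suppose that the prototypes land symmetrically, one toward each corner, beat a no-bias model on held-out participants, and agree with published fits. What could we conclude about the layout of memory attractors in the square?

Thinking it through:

A pull toward the corners could come from the hand as well as from memory, but motor error should also appear when the dot is visible, so that control covers it. Remembering screen coordinates won't help participants, because the square moves. Careless clicks would mostly add scatter or a central pull, and the attention checks limit those. I can reasonably treat the bias as arising in memory.

What else would produce four symmetric prototypes, though? Suppose each corner really has two attractors, one on either side of the diagonal. A model allowed only four points would put one between each pair, where there might be no attractor at all. An attracting ridge along each diagonal could give much the same fit. Since the square is symmetric, I would expect symmetric estimates in all these cases. Freeing the positions leaves their number and shape assumed.

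Held-out prediction doesn't separate these layouts, because any model capturing the broad drift should beat one with no bias. Agreement with published fits doesn't either, as the same constraint would produce the same averaging.

Could noise hide the finer structure anyway? There will be 10,000 trials, giving 100 per cell on a ten-by-ten grid, so each cell's mean error has a standard error around a tenth of the response scatter, somewhat more with participant differences. That should reveal moderate departures, although weak, closely spaced attractors could still blur together.

I would conclude that memory is systematically drawn toward a region in each quadrant, but I am confident that this result would not establish four attractors or their true locations. The risk is that each prototype averages over several. Before claiming a layout, I would map the error vectors without assuming prototypes and see where they converge, adding chains in which one person's response becomes the next person's target if the map is ambiguous. Repetition accumulates small biases, allowing clusters to emerge without their number being fixed beforehand.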